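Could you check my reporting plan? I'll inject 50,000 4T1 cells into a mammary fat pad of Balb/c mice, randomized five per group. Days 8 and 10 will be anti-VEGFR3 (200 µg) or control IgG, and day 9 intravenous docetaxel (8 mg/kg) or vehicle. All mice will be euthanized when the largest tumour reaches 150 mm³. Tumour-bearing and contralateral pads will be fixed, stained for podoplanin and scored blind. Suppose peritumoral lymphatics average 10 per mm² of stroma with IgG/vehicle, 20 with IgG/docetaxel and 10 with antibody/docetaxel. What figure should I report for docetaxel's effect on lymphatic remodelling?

My first question is whether tumour size could explain the difference. All mice are harvested together, so docetaxel-treated tumours may be smaller. However, one modest dose and an endpoint of only 150 mm³ leave limited room for the groups to diverge. Smaller tumours would also generally provide less lymphangiogenic drive, which would tend to hide an increase. For shrinkage to double density by packing existing vessels together, the surrounding stroma would have to roughly halve in area, which seems unlikely here.

I also wonder about podoplanin, since it marks some fibroblasts and mammary myoepithelium. That would matter for total stained area, but much less for counts of recognisable vessels. The return to baseline with anti-VEGFR3 further supports these being lymphatics.

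So I would report that docetaxel doubled peritumoral lymphatic density, from 10 to 20 vessels per mm² of stroma, a 100% increase over IgG/vehicle, with a confidence interval based on mice. I would name the endpoint as density, since these numbers don't describe vessel size or function. I would add that the increase was absent with anti-VEGFR3, and show the antibody/vehicle group alongside to indicate whether blockade also lowers the baseline.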